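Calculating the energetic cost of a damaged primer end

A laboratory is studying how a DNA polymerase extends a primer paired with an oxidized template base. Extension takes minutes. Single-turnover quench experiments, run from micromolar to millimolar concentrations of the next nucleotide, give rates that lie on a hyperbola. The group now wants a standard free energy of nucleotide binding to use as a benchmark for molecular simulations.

The conversion ΔG° = RT ln(Kd/1 M) requires an equilibrium constant, which the hyperbola may not supply. Even when release far outpaces chemistry, its midpoint can exceed the net Kd severalfold, possibly because a second, weakly bound nucleotide speeds incorporation. A tenfold error shifts the benchmark by about 1.4 kcal/mol.

Measure binding independently, using a fingers-domain fluorophore that preserves activity and fidelity. Block chemistry with a dideoxy primer, keep DNA in excess over enzyme, and titrate nucleotide from far below the kinetic midpoint. Correct for dilution and inner-filter absorption, then fit the net Kd.

Because removing the hydroxyl can itself alter binding, collect stopped-flow series with both blocked and normal primers at constant free magnesium. Fit the binding phase to kobs = kclose[N]/(Kground + [N]) + kopen, where [N] is nucleotide concentration. Refine these constants globally with the quench data, testing nucleotide activation only if simpler schemes fail. Evidence for activation is limited to fitting one polymerase and mismatch.

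Calculate ΔG° from the normal primer's net Kd, Kground/(1 + kclose/kopen). Quench data alone justify reporting only Km.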